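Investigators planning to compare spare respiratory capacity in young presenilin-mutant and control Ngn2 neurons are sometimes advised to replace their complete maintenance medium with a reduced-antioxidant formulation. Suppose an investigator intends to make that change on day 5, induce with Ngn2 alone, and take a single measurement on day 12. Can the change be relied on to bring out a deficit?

The telling detail is the pairing of Ngn2 alone with a day-12 assay. In routine antioxidant-rich medium, mutants show no loss of spare capacity at that age. Even in the reduced-antioxidant formulation, the deficit is clear that early only when miR-9/9* and miR-124 are co-induced. Without them, it is evident by day 20. Success also varies from one laboratory to another, so the formulation has to prove itself locally.

After five days in 2 µg/mL doxycycline, withdraw the inducer and keep half of each line in routine medium. Transfer the remainder to Neurobasal Plus supplemented with B-27 minus antioxidants (2%), CultureOne (1%), GlutaMAX (1%), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL). Feed at three-day intervals. On days 12 and 20, count cells and take the ratio of maximal to basal respiration, each net of non-mitochondrial consumption.

This investigator should therefore run both media at both ages, and adopt the formulation if a new or larger deficit survives repetition with the controls in good condition.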